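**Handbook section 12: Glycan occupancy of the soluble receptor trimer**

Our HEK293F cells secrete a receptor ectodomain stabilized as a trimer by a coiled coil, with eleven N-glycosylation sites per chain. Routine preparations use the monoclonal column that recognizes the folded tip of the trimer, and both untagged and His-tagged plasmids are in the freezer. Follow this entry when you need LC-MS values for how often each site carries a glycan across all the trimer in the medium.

1. **Grow at least two independent cultures with the tagged plasmid.** These reveal production variability.
2. **Purify half of each harvest on nickel and half on the monoclonal.** This step matters most. Conformation-dependent capture selects a subpopulation and can raise apparent occupancy by some 20 percentage points or more, even at the base of a stabilized trimer. Repeating the routine preparation repeats that bias.
3. **Collect the nickel-purified trimer by size exclusion and run a native gel.** Nickel also binds monomers and dimers. Correct size does not guarantee correct folding.
4. **Digest and measure both halves alike.** This leaves purification as the only difference. Occupancy is glycosylated peptide signal / (glycosylated + unglycosylated signal).
5. **Judge each site's route difference against culture variability.** Averages bury the few sites that move.
6. **Quote the nickel values for secreted trimer, and label all figures by route.** Monoclonal values describe only what that column binds.
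7. **Never adjust old results by a constant.** The evidence is narrow, and the size and direction of the bias need measuring for our antibody.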